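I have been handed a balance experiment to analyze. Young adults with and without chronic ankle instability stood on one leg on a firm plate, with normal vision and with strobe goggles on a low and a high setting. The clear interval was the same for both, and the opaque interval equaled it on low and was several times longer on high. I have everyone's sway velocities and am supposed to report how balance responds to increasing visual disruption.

I can't assume that "high" means more disruption, because it blocks more vision but also flickers more slowly. I'll label each setting by its occluded fraction, opaque / (clear + opaque), and its frequency, 1 / (clear + opaque), then treat the settings as categories. Low already hides half the view, so I expect healthy sway to have plateaued there. The unstable ankles might actually do worse on low. Support for that is weak, so I'll test the group-by-setting interaction two-sided before pooling and check whether trial order could explain it.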